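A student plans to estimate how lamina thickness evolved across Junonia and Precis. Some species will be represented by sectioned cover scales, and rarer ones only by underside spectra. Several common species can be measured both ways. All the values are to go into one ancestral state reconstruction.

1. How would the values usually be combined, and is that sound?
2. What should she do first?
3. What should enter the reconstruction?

1. Usually, ideal film fits are pooled with sections. But spectra can lie about 60 nm redward of predictions, making fits roughly 20 nm thicker and mimicking evolutionary change.

2. Because labs' results differ, she should verify both instruments with a reference film, then compare methods in the common species. Only a consistent gap warrants fitting her own offset, an unproven first remedy.

3. With the cause unsettled, calibration cannot identify true thickness. She should report both estimates, and use adjusted values only if they improve agreement on patches left out of the fit.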